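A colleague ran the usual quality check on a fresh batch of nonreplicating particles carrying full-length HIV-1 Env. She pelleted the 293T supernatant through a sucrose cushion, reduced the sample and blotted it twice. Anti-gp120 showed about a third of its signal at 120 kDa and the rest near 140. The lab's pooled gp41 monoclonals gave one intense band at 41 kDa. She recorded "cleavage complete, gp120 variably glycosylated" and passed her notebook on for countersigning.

This entry should be revised before signing. The intense gp41 band establishes that some Env was cut, but a pool that stains it can still fail to detect gp160. The 140 kDa species is probably that precursor, in which case cleavage is nearer one third than complete.

She should first confirm that her strain has the epitope for 2F5, an antibody to the membrane-proximal external region, and probe a duplicate blot at 2 µg/ml. It needs Env-free particles and a similar quantity of authentic gp160, which must be visible before any negative is believed. Even slight specific reactivity at 140 kDa, with none at 120, argues for precursor.

The pool's weakness has not been established across strains, so corroboration matters. Exhaustive PNGase F treatment of denatured, reduced material should yield anti-gp120 products around 60 and 90 kDa if both proteins are present. GNA lectin at 2 µg/ml should bind mainly the upper band.

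If these agree, she should record a mixture of cleaved and uncleaned-up precursor, that is, uncleaved Env, in the pellet, noting that some may be on vesicles.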